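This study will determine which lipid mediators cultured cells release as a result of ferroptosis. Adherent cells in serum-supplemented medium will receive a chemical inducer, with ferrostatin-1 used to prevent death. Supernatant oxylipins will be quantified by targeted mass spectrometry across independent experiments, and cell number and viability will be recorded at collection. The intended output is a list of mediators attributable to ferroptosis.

Prostaglandin concentrations can fall under ferrostatin-1 even in healthy cultures, so agreement between co-treated and untreated samples will not count as evidence of dependence. Every experiment will include vehicle (V), inducer (I), ferrostatin-1 (F), both agents (IF), and cell-free medium (M), matched for serum and incubation time.

For each analyte, log concentration will be modeled on induction, inhibitor and their interaction, with experiment as a block. The primary estimate will be the back-transformed interaction, (IF/F)/(I/V). An increase will be classed as blocked when IF/F is near one and clearly below I/V, and as unresolved when the ratios are similar. Basal suppression is uncertain in any new system and will be estimated from F/V. If F is below the quantification limit, IF/F will not be interpreted.

Net release will require I to exceed both V and M. Analytes exceeding only V may reflect lost consumption of medium lipids and will be listed separately.

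We will report absolute concentrations and confidence intervals, and corroborate candidates using another inducer and FSP1 overexpression with its own uninduced control. Neither rescue separates peroxidation from death.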